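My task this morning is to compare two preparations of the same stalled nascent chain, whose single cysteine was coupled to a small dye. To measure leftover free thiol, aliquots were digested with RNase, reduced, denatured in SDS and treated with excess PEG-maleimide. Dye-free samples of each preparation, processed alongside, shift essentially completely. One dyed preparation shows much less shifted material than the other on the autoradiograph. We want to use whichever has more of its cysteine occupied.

These bands arise because a free cysteine takes up PEG and slows the chain in the gel, while a cysteine already carrying dye cannot react. A smaller shifted fraction therefore means greater occupancy, provided free cysteines react equally well in both samples.

That condition can fail when intact ribosome complexes are labelled to judge compaction. There, even sites outside the tunnel reach only a partial, construct-dependent plateau, and one has to scan inward to see where each chain drops below its own level.

Our chains were released and unfolded before they met the PEG reagent, and both dye-free controls shift fully. There is no tunnel protection left and no difference in ceiling to correct, so a positional scan would add nothing.

I will subtract background, calculate f = shifted/(shifted + unshifted), and take 1 − f as the occupied fraction. The preparation with the smaller shifted fraction has more of its cysteine occupied, and that is the one I will recommend.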